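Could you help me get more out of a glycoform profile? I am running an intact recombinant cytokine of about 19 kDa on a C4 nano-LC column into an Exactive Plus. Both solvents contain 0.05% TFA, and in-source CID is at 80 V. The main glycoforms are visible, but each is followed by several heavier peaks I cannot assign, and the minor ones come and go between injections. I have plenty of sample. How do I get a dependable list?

TFA clings to intact proteins, adding 113.993 Da per molecule, and on an Exactive these adducts can survive even 100 V of in-source CID. Your heavier peaks may be adducts that drain signal from real glycoforms.

First, enable All Ion Fragmentation (AIF) at its minimum, 10 eV. It activates ions in the nitrogen-filled collision cell, so its scale is unrelated to the source setting. Adducts can fall roughly tenfold.

Next, if you can spare some separation, replace all the TFA with 0.05% difluoroacetic acid (DFA). Together with AIF, this should nearly eliminate adducts. Halving or blending TFA will leave them.

Compare conditions in triplicate using strong, medium and weak glycoforms. Sum the top three isotopes across the top three charge states, reselected for each condition. Repeat at m/z offsets of n × 113.993/z (96.002 for DFA), for n = 1 to 3 and charge z, and calculate adducted-to-unadducted ratios. Keep the condition giving the most clean glycoforms in all three runs.

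The evidence is narrow, so compare AIF on and off, also watching for sialic acid loss (291.095 Da).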